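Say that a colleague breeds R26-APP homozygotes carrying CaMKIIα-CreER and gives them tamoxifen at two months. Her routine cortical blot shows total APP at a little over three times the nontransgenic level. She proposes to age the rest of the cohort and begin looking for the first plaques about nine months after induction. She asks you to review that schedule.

Her schedule is sound. Cortical human APP fails to appear with this driver when ztTA is used to relay Cre activity to tetO-APP. Her mice carry R26-APP, which Cre activates directly, so there is no converter to choose or test. Three- to fourfold expression is normal for these homozygotes, and her blot agrees with that. First plaques follow after roughly nine months of expression, which puts her animals at about eleven months old. She should age the cohort and begin the histology as proposed.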